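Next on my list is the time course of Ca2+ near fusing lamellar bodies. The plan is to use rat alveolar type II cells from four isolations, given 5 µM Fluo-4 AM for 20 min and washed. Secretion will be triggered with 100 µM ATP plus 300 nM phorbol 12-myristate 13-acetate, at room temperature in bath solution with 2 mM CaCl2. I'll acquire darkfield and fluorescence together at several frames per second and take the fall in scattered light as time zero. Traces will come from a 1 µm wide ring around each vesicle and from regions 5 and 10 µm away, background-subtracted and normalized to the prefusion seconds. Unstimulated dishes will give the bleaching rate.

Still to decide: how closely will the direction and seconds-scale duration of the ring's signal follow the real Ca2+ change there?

The ring should follow both well: brightening means a real Ca2+ rise, and its duration should be about right on a scale of seconds.

Fluo-4 binds and releases Ca2+ within milliseconds, so the frame rate sets the time resolution. Could fusion brighten the ring just by redistributing dye? That would need a substantial gain in cytoplasmic volume there. Lamellar bodies open a narrow pore and empty slowly, so the surrounding geometry changes little, and diffusion evens out dye concentration over a micrometer in well under a second. Ca2+ binding, by comparison, can raise fluorescence severalfold. The 5 and 10 µm regions will distinguish the local transient from the cell-wide ATP response.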